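When two routes lead to one outcome, damaging either may change very little that you can see.

Take bacteria fed iron from the blood protein transferrin. With just enough iron chelator to suppress background growth, a mutant lacking the transferrin receptor can grow normally. Probably some iron comes loose and enters through another transporter. Add more chelator, and the need for the receptor appears.

Or take Arabidopsis leaves that bleach where a silencing RNA spreads from the veins. Mutants with faulty cell-to-cell movement still bleach, probably because sap and less affected channels carry the RNA too. Producing it in the epidermis forces it through the affected channels. In both cases, a useful test restricts the alternative.

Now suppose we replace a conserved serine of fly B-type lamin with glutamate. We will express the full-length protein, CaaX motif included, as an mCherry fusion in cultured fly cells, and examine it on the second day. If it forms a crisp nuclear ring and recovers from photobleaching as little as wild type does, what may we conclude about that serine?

Ask whether anything besides the process we altered could give that picture, because if so, failure will pass for success. Polymerization corresponds to the receptor, or to the affected plant channels. The bypass is the farnesyl group on CaaX, which ties lamin to membranes. We risk dismissing a serine that matters.

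That anchor can conceal faulty assembly or import in the ring and in the bleaching curve alike. So far we could say only that no difference was detected in the farnesylated protein. To go further, change the CaaX cysteine to serine in both wild type and mutant, and test all four constructs. Anchor removal itself weakens rim targeting, so judge the unanchored mutant against unanchored wild type, at similar expression, bleaching like compartments.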